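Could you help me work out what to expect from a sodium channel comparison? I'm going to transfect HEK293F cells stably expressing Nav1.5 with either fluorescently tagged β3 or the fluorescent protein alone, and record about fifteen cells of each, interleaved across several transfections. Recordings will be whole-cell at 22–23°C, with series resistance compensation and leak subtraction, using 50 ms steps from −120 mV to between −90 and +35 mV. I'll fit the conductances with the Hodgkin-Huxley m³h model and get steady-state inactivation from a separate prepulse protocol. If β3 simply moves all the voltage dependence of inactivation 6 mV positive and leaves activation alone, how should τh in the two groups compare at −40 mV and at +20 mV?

Your two voltages sit on very different parts of the τh curve. Nav1.5 inactivation speeds up steeply with depolarisation around −40 mV, but approaches a limiting rate at positive potentials. A pure 6 mV positive shift means that β3 cells behave at any voltage as controls do 6 mV more negative.

At −40 mV, the β3 cells will therefore have the control τh for −46 mV, so they will inactivate more slowly. If τh changes e-fold over roughly 15–25 mV there, it should be roughly 1.3 to 1.5 times longer. At +20 mV, they will have the control value for +14 mV. The curve is nearly flat there, so both groups should be around a millisecond or less, with any slight slowing probably lost in the scatter.

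Nav1.5 gating does drift negative during whole-cell recording, but with similar protocol timing both groups share that drift. Expect a longer τh with β3 at −40 mV and practically the same τh at +20 mV.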